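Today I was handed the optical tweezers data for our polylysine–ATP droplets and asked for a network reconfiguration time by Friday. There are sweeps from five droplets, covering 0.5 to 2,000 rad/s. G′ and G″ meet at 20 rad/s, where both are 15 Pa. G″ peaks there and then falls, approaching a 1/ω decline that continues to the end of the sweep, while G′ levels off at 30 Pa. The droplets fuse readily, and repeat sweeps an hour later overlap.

The natural first move is to invert the crossover frequency. Is there any reason not to here?

That estimate goes wrong when a fast conformational mode carries more than about a quarter of the viscosity of the slow network mode. The inverse crossover then slides toward the fast time, and I would need to fit both moduli to two Maxwell components and take the slower one.

A fast mode that strong would show itself, though. G″ would broaden, grow a shoulder or keep climbing after the crossing. Mine peaks exactly at the crossing and falls for two decades, and G′ plateaus at twice the crossing modulus. That is the shape of a single Maxwell mode, for which G′/G″ = ωτ, so the moduli are equal precisely when ω = 1/τ.

I'll go ahead with the usual reading. The frequency is already in rad/s, so τ = 1/20 s, or 50 ms. I'll read the crossing for each droplet, bootstrap those values for an interval, and send the result with the curves.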